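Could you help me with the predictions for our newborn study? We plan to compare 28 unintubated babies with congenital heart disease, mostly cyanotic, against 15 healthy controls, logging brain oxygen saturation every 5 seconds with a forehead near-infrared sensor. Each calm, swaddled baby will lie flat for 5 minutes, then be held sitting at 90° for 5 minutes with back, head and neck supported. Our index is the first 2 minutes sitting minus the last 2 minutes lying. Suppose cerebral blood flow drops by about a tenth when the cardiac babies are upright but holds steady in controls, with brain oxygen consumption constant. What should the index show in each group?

A forehead sensor reports a mixture of roughly one quarter arterial and three quarters venous blood. With oxygen consumption constant, a 10% fall in flow widens the arteriovenous saturation difference by about 11%. Starting from a difference of roughly 30 points, venous saturation falls a little over 3 points and the reading about 2.5.

If the study misled despite steady healthy controls, the unseen step would be something peculiar to the cardiac babies. Sitting could alter shunting or ventilation and change arterial saturation, which passes almost point for point into the reading. Mimicking or cancelling the signal would require a consistent shift of 2 to 3 points across the group within two minutes. Individual babies may shift that much, especially if crying or slumped, but a group shift of that size is unlikely in calm infants with supported airways. Simultaneous right-hand pulse oximetry would confirm this.

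Sitting also drains venous blood from the head, making the sampled mixture more arterial. A two-point change in the venous share would raise the reading by only about 0.6 points, and should affect both groups similarly. Finally, the early sitting window includes the transition, but blood crosses the brain in seconds, so this should dilute the change only modestly.

The index should therefore be negative in the cardiac group, roughly −2 to −3 percentage points, and near zero in controls. The lower baseline in cyanotic babies subtracts out, and the difference should appear in group means, with overlap between individuals.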